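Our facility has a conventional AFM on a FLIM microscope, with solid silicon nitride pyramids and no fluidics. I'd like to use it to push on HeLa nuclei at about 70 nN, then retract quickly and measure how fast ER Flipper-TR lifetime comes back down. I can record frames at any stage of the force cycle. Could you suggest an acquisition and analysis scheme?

First find out which way lifetime moves when your tip leaves. With FluidFM pyramids at comparable forces, HeLa cells show a further increase after retraction, so a decay fitted from that instant starts in the wrong direction. Whether solid tips and your fast retraction do the same isn't established, and a pilot will tell you.

1. Use one dwell time and one retraction speed throughout.
2. Record a baseline, several frames during the dwell, one immediately after retraction and more later. Frames of 40 seconds capture the FluidFM increase.
3. Extract the long lifetime from a two-exponential reconvolution, with the short one fixed within each frame.
4. Cell by cell, calculate the first retracted value minus the final dwell value for ER, envelope and contact site separately.
5. Compare this with the dwell's fluctuations and trend. If values were creeping upwards, add cells held down for the same total time.

If lifetime is flat or falling, carry on with your tips. If it clearly steps up, don't fit that as relaxation. Get sharpened cylinders for the recovery work, allowing for greater nuclear deformation and puncture at lower force.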